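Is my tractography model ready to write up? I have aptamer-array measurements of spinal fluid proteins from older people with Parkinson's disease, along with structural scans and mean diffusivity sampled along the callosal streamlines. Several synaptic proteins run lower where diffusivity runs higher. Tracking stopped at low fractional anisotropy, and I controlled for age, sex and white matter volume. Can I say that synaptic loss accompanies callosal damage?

Check the ventricles first. Bigger ones may dilute those proteins while mixing fast-diffusing fluid into callosal voxels, producing your pattern despite both the stopping rule and the white matter covariate.

Regress ventricular volume on intracranial volume, then add the standardized residual to each protein's model separately, keeping the same people. Report both slopes with confidence intervals, plus 1 − (adjusted slope / original slope).

A steady slope supports independence from ventricular size. A much smaller one cannot be separated from enlargement, though the mechanism is unproven and enlargement also reflects real degeneration.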